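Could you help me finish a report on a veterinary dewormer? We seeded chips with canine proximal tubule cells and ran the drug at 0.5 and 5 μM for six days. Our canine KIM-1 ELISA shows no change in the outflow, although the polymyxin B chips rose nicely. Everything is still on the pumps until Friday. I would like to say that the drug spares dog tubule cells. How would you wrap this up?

Stain those chips before Friday. In human chips, limited evidence shows that KIM-1 can stay level at ten times a dose that kills cells, despite a working polymyxin control. Your control likewise cannot vouch for the dewormer.

Use calcein AM, ethidium homodimer-1 and Hoechst 33342 on every group. Count dead cells and nuclei in at least three random fields per tubule, then compare each chip's dead fraction with vehicle. Measure drug and metabolites in inflow, outflow and lysates by LC–MS/MS. Write "no detectable injury" only if death has not increased and the drug reached the cells.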